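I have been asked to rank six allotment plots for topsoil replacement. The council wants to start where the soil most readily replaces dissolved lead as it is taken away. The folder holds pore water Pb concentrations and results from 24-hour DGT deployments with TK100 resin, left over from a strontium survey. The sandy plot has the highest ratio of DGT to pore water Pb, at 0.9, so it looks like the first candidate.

I can't rank on these ratios. TK100 releases protons, which can apparently free sorbed Pb and inflate the ratio roughly three- to tenfold. Weakly buffered soil is probably affected most, so the sandy plot might lead only because of the sampler. Since the excess varies by soil, no single correction will rescue the order. I'll redeploy with Chelex in every plot, calculate R = cDGT/csolution, and rank on that. Meanwhile, I'll label the existing Pb ratios as upper bounds. The strontium results can stay.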